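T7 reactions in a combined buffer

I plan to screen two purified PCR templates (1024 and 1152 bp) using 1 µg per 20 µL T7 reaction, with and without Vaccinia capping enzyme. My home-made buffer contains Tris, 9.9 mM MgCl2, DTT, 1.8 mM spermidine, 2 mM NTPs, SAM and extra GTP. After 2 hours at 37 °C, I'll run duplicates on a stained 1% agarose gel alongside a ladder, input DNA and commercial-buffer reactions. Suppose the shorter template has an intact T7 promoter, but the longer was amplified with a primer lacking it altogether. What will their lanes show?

The straightforward expectation is that only the shorter template will make RNA. Its lanes should show a strong product of about 1,000 nucleotides, plus the weaker template band. On a non-denaturing gel, this RNA will usually run ahead of its template and may look broad, so a DNA ladder won't size it exactly. The longer template's lanes should show just the 1152 bp DNA, matching the input lane. Capping adds only one nucleotide, so it will cause no visible shift.

That reading could fail if the enzymes made enough RNA without a template or promoter to resemble a real product. T7 polymerase can start inefficiently at DNA ends, and it can generate template-independent RNA under some conditions, particularly with very high enzyme levels and long incubations. However, this is an ordinary two-hour reaction with conventional magnesium, spermidine and NTP concentrations. Any such background should be faint and heterogeneous, whereas promoter-driven transcription gives many micrograms of one length. The capping enzyme cannot polymerize RNA. Your promoterless reactions also contain the same enzymes and buffer, so they would reveal any background that these produced.

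The simple expectation holds. The 1024 bp template will give a strong RNA band in both duplicates, with or without capping enzyme and in either buffer, although the commercial buffer may give a different yield. The 1152 bp template will show its input DNA band and no comparable transcript in any condition.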